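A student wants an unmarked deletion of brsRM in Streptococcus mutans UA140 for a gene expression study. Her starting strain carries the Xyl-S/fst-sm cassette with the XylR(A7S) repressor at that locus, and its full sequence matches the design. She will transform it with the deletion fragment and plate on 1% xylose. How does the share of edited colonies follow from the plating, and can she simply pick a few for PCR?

Let N cells be plated, of which a fraction f have replaced the cassette. These give Nf colonies. If xylose reduces colony formation by unedited cells R-fold, those cells give N(1 − f)/R colonies. The edited share is therefore

P = f / [f + (1 − f)/R].

Suppose f is 0.01. With R at 1,000, P is about 0.9. With R at 1, P stays at 0.01. Picking only a few colonies thus depends on R being large.

R becomes a concern when a cassette enters a new strain or locus. In S. gordonii DL1 at spxB, it is about 1,000 for XylR(A7T) and close to 1 for XylR(A7S), despite their similar behavior in S. mutans. Such moves call for A7T, sequencing and a measurement of R.

Her cassette, however, is sequence-verified and sits at brsRM in UA140, where both versions select strongly. R is already known to be large, and comparing alleles would change nothing. She should keep A7S, plate on 1% xylose, and confirm a few colonies by PCR as planned.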